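A cell biologist would naturally assume that if several fluorescent cargoes leave the endoplasmic reticulum late in starved cells, export is generally slow. But when all are freed from the same tether by biotin, all could be late together, possibly because starvation slows release. A native cargo needing no trigger escapes that doubt.

My note from this reading is that confirmations count for little when one fault can pass through them all.

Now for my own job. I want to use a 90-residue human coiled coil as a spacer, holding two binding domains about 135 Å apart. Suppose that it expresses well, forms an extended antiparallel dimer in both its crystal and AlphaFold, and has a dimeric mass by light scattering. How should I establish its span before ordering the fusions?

The crystal and prediction are my tethered cargoes. Each selects a helix packing, and both can select the wrong one, probably because the alternatives have similar energies. Mass looks like my independent witness, but two hairpins bundled into four helices weigh exactly what two straight chains do. My spacer could be half as long as intended, and I would blame the binding domains when it failed.

My equivalent of the native cargo has to report shape in solution. I will collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) where the dimer dominates, and obtain both maximum length and cross-sectional radius. About 135 Å with a radius of 8–9 Å would support the rod, whereas about 70 Å with 10–14 Å would suggest paired hairpins. I will order the fusions only if the extended model matches both dimensions and fits the whole curve.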